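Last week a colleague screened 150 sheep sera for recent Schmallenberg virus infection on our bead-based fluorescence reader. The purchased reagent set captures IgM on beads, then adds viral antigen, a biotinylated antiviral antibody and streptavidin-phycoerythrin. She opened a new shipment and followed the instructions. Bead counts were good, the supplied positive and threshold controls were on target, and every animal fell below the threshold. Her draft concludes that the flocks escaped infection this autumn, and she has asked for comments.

Most of us would first rerun a few samples and check that the controls pass again. That shows repeatability, but a missing link in the assay also repeats perfectly. If the supplied controls are biotinylated IgM, they attach to the beads and bind the fluorescent streptavidin without any antigen or antiviral antibody. Either reagent could be dead while the controls glow and all infected sheep stay dark.

The decisive addition is a sheep serum with independently confirmed Schmallenberg IgM, preferably weak yet reliably positive, since a strong one can mask partial failure. I recommend this order of work.

1. Mark the 150 results as unverified and suspend the conclusion. An assay with no sensitivity finds nothing in any flock.
2. Ask what is in the control vials, or compare them with and without antigen and antiviral antibody. Persistent fluorescence reveals a shortcut. How often kits are built this way is not known.
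3. Challenge the shipment with 8 to 10 sera of known status, covering negative, weak and strong, ideally in parallel with a proven lot. Twofold titrations can uncover smaller losses. Measuring sensitivity would take many more sera.
4. Retest the flocks with the weak positive and a negative serum in each run. Discard any run in which the weak serum is not positive, whatever the supplied controls show. If no such serum is obtainable, use a veterinary reference laboratory.
5. Track that serum's fluorescence and threshold ratio by run and lot, using the mean ± 3 standard deviations from successful runs as limits.
6. If the shipment fails, bring in working reagents singly until the signal returns. Report no animals from these mixed sets. Alert the supplier, validate the replacement and repeat affected samples.

If the negatives hold, she can report no detectable IgM on the sampling dates, noting that very early infections could be missed.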